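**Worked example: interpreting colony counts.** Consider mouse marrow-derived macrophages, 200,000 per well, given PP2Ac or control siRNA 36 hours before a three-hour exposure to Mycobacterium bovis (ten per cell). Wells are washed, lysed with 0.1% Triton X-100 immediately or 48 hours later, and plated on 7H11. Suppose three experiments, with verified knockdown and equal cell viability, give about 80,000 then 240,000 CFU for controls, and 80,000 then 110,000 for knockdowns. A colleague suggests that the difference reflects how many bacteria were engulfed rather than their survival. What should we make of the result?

Let's follow the bacteria. We add two million per well, wash after three hours and recover 80,000, or 4%, in both groups. For uptake alone to explain the later gap, the knockdown cells would have to start with less than half as many as the controls. Our first count shows no such difference.

Could that count hide bacteria stuck to the outside? Washing does leave some, but we would need much poorer engulfment offset almost exactly by extra surface binding in all three experiments. Nothing here suggests that coincidence.

Over the next 48 hours, the bacteria can divide, die or leave with dying cells. Losing over half the burden into discarded medium would require substantially more death or detachment among the knockdowns, which equal viability argues against. Finally, we lyse and plate. Some bacteria stay behind or clump into a single colony, but both groups get the same mild Triton treatment, and we have no reason to expect a twofold difference in recovery.

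So we can take the result at face value, and the colleague's explanation doesn't fit. From equal starting loads, bacteria increase threefold in controls and about 1.4-fold after PP2Ac knockdown, leaving about 54% fewer CFU. The knockdown macrophages restrict net bacterial growth better after uptake, although these counts cannot separate increased killing from slower division.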